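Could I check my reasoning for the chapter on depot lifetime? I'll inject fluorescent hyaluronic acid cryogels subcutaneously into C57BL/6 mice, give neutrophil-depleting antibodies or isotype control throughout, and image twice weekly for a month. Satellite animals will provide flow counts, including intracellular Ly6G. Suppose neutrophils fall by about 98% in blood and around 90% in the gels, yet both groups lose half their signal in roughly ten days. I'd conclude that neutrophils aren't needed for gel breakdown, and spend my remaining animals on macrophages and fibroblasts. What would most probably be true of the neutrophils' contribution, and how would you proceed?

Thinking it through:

My first worry would be that the depleting antibody masks Ly6G and makes surviving neutrophils invisible, but your intracellular stain handles that. Rebound during prolonged dosing is also possible, although satellite counts spanning the first ten days would reveal it. Bleaching should be small with twice weekly imaging, so I will accept the matching curves.

What do the gels in the two groups actually experience, then? The blood figure suggests near absence, but the gels retain a tenth of their usual neutrophils, and a tenth of a brisk infiltrate is still a lot of cells. You are comparing many neutrophils with fewer. Nor need the survivors match the controls cell for cell, since depletion drives marrow output and rapid turnover, so a snapshot can understate how many pass through the gel.

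Would a tenfold reduction have to slow breakdown? It would if neutrophil number were limiting. However, their oxidants can cleave hyaluronan, and a modest population might be enough to loosen the network or recruit the cells that finish the job. The pace could then be set by the material or by fragment clearance. Identical half-lives would follow either from that situation or from neutrophils being irrelevant, and macrophage compensation could also hide a normal contribution.

I am therefore fairly confident only that breakdown is insensitive to neutrophil number over this range. A real contribution, even a necessary one, remains quite plausible, and I would write that roughly 90% local depletion did not change the half-life.

Before committing all the remaining animals, I would run one small cohort with profound genetic neutropenia, such as myeloid Mcl1 deletion, against littermates, confirming that the gels are nearly free of neutrophils. If those gels persist, the residual cells were probably sufficient. If they still halve in ten days, move on to macrophages and fibroblasts.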